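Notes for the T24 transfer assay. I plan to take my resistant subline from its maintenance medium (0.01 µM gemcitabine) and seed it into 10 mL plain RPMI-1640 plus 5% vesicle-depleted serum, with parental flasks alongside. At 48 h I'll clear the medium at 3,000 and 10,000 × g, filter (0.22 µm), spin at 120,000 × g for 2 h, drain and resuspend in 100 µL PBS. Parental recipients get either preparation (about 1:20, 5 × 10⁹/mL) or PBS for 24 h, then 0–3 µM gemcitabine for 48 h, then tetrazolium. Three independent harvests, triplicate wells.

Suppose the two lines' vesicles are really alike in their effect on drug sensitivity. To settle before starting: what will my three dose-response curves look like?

The two preparations go onto the same parental cells at the same particle concentration, so equivalent vesicles should give equivalent curves unless something else active comes with one of them. Only the resistant line has been in gemcitabine, so I should estimate how much could reach the recipients.

Maintenance medium contains 10 nM. Even carrying a generous 1 mL into the 10 mL collection medium gives only about 1 nM. Free gemcitabine does not sediment at 120,000 × g, so nearly all of it leaves with the supernatant. If roughly 10 µL remains after draining, resuspension in 100 µL gives about 0.1 nM, and the 1:20 addition gives about 5 pM. That is hundreds to thousands of times below the nanomolar concentrations that inhibit growth.

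Drug released from the seeded cells would undergo the same final dilution of roughly 200-fold. The vesicles themselves enclose only a few nanolitres per mL of recipient medium, too little to deliver a meaningful dose from donors kept at 10 nM and then grown drug-free. Carryover is too small to separate the curves, and the protocol can stand.

I will express each curve relative to its own zero-gemcitabine wells and compare fitted IC50 values across the three harvests, averaging the triplicates within each.

All three curves should start at 100% and fall with increasing gemcitabine towards a lower plateau. If the vesicles have no effect on sensitivity, all three will coincide. If they share an effect, both vesicle curves will shift together relative to PBS, to the right if it is protective. **Either way, the resistant-vesicle and parental-vesicle curves will overlap within experimental scatter, with essentially the same IC50.**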